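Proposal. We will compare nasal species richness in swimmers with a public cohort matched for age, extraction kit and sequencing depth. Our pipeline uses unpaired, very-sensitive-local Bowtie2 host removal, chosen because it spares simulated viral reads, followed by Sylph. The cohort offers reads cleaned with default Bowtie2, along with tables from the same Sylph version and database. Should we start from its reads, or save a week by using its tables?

Review. Most readers would ask about unequal sequencing depth, but your matching covers that. Using the tables, however, would leave each group with its own rule for rejecting data. When the outcome is the number of kinds present, such rules can decide the fate of every borderline detection, and a processing difference then looks like a group difference.

The swimmers would get the stricter rule, so swimming would appear to strip species from the nose. Short local matches may take reads from scarce bacteria, or the filter may clear human reads that produce spurious species. Either would bias this comparison in the same direction.

Start from the reads. Your settings can lower Sylph richness by roughly two-thirds in nasal data that are already cleaned, however well simulated viruses survive them. Run both cohorts against T2T-CHM13 in default end-to-end mode and, separately, in your sensitive mode, first matching the public cohort's initial cleaning on your own reads. Drop a pair whenever either mate aligns. Calculate 1 − (sensitive count / default count) for every sample, and claim an association with swimming only if it holds under both filters.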